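ATG2A must hold two membranes together to move lipids between them. Mutations intended to stop the lipid flow can weaken that hold too, even when the protein is abundant and correctly located. Failure to rescue cells then overstates the evidence for transfer.

Depleting Sec22b, to block traffic from the endoplasmic reticulum, can also strip dendritic cells of endosomes that help present antigens, possibly by misdirecting their contents. The mechanisms differ, but both experiments change more than their authors intend.

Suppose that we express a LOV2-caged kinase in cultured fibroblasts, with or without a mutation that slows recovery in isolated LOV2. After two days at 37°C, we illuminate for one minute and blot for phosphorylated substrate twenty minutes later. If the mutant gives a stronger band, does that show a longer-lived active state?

One alteration is being tied to one outcome, with its other effects unmeasured. Shared machinery makes such effects likely, and they get added to the intended one.

| Part | ATG2A | Sec22b | Kinase |
|---|---|---|---|
| Target | Transfer | Traffic | Recovery |
| Also at risk | Tethering | Endosomes | Dark caging |
| Over-credited | Transfer | Traffic | Lit lifetime |

A kinase that never fully shuts off could give the same band, so the result would not settle the question.

Remember that recovery mutations in either direction can raise dark activity in LOV2–Cre, possibly by destabilising the dark fold. Evidence from other labs is mixed, making this a suspicion to test in your kinase. Blot unlit parent and mutant at matched expression and culture age, and replace a leaky mutant. Unlike excision, phosphorylation is reversible, so you can then follow its decline after illumination, allowing for phosphatase turnover. The fusion's deactivation may change much less than the isolated domain's recovery.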